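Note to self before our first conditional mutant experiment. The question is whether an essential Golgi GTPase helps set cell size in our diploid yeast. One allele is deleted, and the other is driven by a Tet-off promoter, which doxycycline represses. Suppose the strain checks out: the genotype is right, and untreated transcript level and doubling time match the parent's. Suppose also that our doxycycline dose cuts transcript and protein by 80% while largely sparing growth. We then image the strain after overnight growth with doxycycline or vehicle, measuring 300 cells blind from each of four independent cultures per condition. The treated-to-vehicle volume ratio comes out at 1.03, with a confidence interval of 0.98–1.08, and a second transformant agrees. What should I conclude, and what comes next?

It's tempting to say this GTPase doesn't set size, so let's see how much of that holds. Poor sampling isn't a good objection, provided the interval was calculated across cultures. The measurements were blind, a second transformant agrees, and the protein really fell. Doxycycline could have its own effect that cancels the knockdown's, but that needs a coincidence, and ordinary doses are fairly inert in yeast.

What about the remaining fifth of the protein? The gene is essential and growth was largely spared, so we know that remainder still does the essential job. It might do a size job equally well, especially since a GTPase's output depends on its activated fraction. That objection survives.

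Now, what did we actually compare? Both arms are the engineered strain, with one allele gone and the native promoter replaced. We're treating the vehicle arm as normal because transcript and doubling time match the parent's. But cells can double on schedule at quite different volumes, and average transcript says nothing about native regulation through the cell cycle. If the engineering already shifted size, and further depletion adds little, we'd get this same ratio. A second transformant would share that shift. The matching transcript makes this less likely than simple spare capacity, but nobody has measured the parent's volume, so it's still open.

I'd conclude, with good confidence, only that an overnight 80% knockdown changes this strain's mean volume by somewhere between a 2% decrease and an 8% increase. Counting more cells under the same conditions wouldn't tell us whether the gene helps set size.

Next I'd run one time course with stronger repression, measuring volume and growth together, and put the parent through it with and without doxycycline. A difference between the untreated strains would tell us our baseline had already moved. A size shift that precedes slowing growth would support a role, whereas swelling only as cells fail could just reflect broken secretion. If volume tracks the parent's until growth gives out, I'd drop this candidate.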